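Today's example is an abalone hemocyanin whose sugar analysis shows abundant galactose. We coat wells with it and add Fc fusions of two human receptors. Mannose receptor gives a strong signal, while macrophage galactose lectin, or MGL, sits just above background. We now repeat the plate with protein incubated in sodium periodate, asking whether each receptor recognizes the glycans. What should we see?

Expect the mannose receptor signal to drop and the MGL signal to climb. You might have predicted two drops, but periodate needs vicinal diols, and 3-substituted galactose has none. Damaging the outer sugars may let MGL reach such survivors. That explanation is plausible but unproven, and proteins differ. So run a periodate dose series beside native, mock-treated, and PNGase F-treated protein, and challenge any gain with EDTA and competing sugar. The enzyme may leave MGL binding unchanged. Both treatments are partial, so binding afterward can still depend on glycans.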